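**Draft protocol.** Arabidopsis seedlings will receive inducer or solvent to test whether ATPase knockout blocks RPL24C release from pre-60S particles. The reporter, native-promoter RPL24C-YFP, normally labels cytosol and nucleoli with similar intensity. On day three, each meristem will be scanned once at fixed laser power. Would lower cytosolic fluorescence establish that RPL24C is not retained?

**Comments.** Bleaching should not bias the comparison, since every root gets one identical scan.

The readout does, however, blend two populations, and an aggregate can obscure a sharp change in either. Average errors in a search task similarly disguise a minority's switch to wholesale copying as general forgetfulness.

Here free RPL24C can obscure the retained fraction. Indeed, blocked Arabidopsis roots lose cytosolic RPL24C-YFP, for undetermined reasons and contrary to yeast and human precedent. The proposed inference would reject a real block. Please revise as follows.

1. Substitute YFP-NOG1-1, whose release is thought to require RPL24C removal, and check that it starts nucleolar.
2. Score background-subtracted cytosolic gain over controls on day three.
3. Confirm RPL24C retention by mass spectrometry of cytosolic 60S fractions from callus induced for six days.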